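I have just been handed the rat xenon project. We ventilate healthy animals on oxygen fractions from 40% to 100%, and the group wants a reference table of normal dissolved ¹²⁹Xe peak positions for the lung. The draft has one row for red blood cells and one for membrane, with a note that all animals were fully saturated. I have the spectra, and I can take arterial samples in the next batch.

One red cell value may not be enough. In pigs, that peak seems to keep dropping beyond saturation, by around 2 ppm over this oxygen range, while the membrane stays still. Rats reportedly share the downward direction, unlike humans, but I cannot borrow the pig slope or assume a plateau. I will randomize oxygen levels, wait about 20 minutes at each, and measure arterial oxygen pressure before scanning at fixed inflation. Then I will regress the shift on pressure. If the gap to the membrane peak changes too, my table will list values by pressure.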